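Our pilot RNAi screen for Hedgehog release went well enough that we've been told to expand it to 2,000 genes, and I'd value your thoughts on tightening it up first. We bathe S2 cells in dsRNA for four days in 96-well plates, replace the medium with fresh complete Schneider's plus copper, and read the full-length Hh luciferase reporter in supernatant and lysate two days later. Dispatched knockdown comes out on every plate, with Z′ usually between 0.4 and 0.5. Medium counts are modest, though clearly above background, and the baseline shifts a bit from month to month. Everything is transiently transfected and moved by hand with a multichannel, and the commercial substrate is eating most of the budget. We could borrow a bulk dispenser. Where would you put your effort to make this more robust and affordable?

I'd put the effort into a stable reporter pool first, because it removes transfection variability and a lot of pipetting. Allow about a month, confirm the Dispatched window, and freeze enough to start every batch at the same passage. Then work through these:

- Make your own substrate. For Renilla, try 5 to 10 µM coelenterazine in buffered saline, fresh and protected from light, with a fixed delay before reading. For firefly, use luciferin with ATP, magnesium and DTT. If the signal fades too quickly, try a quarter to half volume of the kit.
- Try a water-dispersible cholesterol concentrate at 0, 0.5×, 1× and 2× the supplier's strength, during both knockdown and induction. Hh needs cholesterol for cleavage and efficient secretion, S2 cells can't make it, and serum may not supply enough. Keep it if medium counts rise and Z′ holds or improves.
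- Test three serum lots and reserve the best. Serum lipoproteins supply cholesterol and carry Hh, so lot changes could explain your drift.
- Titrate copper and collect in a smaller volume, choosing by Z′, since overexpression can just add unprocessed precursor.
- Borrow the dispenser for cells and medium. Spin plates before sampling, because a few stray cells can swamp modest medium counts.
- Screen in duplicate, about 50 to 70 plates, kept humidified, with at least six negative and four Dispatched wells each.

Score the fraction released within each plate and flag wells with low lysate counts. Before committing the library, run control plates on three separate days, aiming for Z′ of 0.5 or better. Retest hits with a non-overlapping dsRNA and a secreted luciferase to identify general secretion defects.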